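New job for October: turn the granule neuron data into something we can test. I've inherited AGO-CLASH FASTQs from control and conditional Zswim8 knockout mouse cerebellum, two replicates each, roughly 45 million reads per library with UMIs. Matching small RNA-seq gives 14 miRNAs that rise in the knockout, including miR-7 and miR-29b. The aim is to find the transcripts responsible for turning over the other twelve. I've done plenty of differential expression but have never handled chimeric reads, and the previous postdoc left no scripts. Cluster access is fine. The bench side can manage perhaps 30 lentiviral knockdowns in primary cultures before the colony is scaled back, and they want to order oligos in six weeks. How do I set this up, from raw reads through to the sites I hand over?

I'd call chimeras with Hyb, filter on pairing and conservation, then rank by the binding energy of the miRNA's 3′ region alone. Pairing there usually drives decay, whereas chimera counts reflect expression, binding and ligation efficiency. This ranking may not hold everywhere, so check that Cyrano (Oip5os1) for miR-7 and Nrep for miR-29b come near the top before you trust the rest.

Spend week one on the reads. Confirm the adapter and UMI layout, trim with cutadapt (minimum length 18), and merge any paired reads with PEAR. Collapse duplicates with the UMIs still attached, then remove the UMIs. Build a Hyb database from mature mouse miRNAs and one GENCODE transcript per gene, keeping long 3′ UTRs and lncRNAs, with rRNA and tRNA as decoys. Trial a million reads, then run everything in week two. A chimera yield around 1% or lower is normal.

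In weeks three and four, merge overlapping target fragments into sites, extend them by about 25 bases each way to recover clipped pairing, and fold against the full miRNA with RNAduplex. Keep UTR and noncoding RNA sites with a perfect seed match, at most seven consecutive mismatches after it, and at least six consecutive pairs in the miRNA's last 13 nucleotides. Require positive vertebrate phyloP for both paired segments. Calculate the 3′ energy with RNAhybrid and sort most negative first, keeping sites with few reads. Use presence in both knockouts and enrichment there to break ties, since sparse duplicates give weak p-values. For enrichment, divide each site's count by that miRNA's total chimeras, because ordinary targets also gain reads when the miRNA rises.

Use week five to inspect the duplexes and confirm that both partners are expressed in cultured granule neurons. If 30 means constructs, I'd hand over 12 genes with two shRNAs each, leaving six for non-targeting, Zswim8 and Cyrano controls. Most candidates will fail, so take about three each for your four most promising miRNAs. Give coordinates, pairing, 3′ energy, counts and conservation for each site. Ask for mature, passenger and primary transcript measurements, followed by site disruption for hits.

Don't force a candidate for every miRNA. Where chimeras are scarce, scan expressed transcripts for conserved sites. If nothing passes or validates, relax the 3′ pairing and conservation rules, which miss atypical triggers. If Hyb won't install, use ChiRA. Have the bench test Zswim8 knockdown now, so you only pursue miRNAs that respond in culture.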